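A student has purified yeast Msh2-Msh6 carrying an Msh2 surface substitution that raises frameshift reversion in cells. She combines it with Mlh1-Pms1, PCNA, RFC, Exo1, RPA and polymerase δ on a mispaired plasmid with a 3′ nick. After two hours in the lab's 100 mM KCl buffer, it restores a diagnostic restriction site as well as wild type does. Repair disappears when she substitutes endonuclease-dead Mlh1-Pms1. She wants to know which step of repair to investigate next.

**Question 1. Can she cross endonuclease activation off her list?**

No. A mutant can repair normally at 100 mM KCl yet barely activate Mlh1-Pms1 at 140 mM, where wild type still works. Lower salt may stabilize a weakened interaction, although that explanation is unproven. Her control shows only that repair needs the endonuclease, which remains true when a defect is hidden.

**Question 2. What experiment should she run?**

She should compare mutant and wild type at both 100 and 140 mM total KCl, in both repair and nicking assays.

1. Calculate salt at each stage as Σ(salt concentration × volume added)/reaction volume. Count storage buffers, which can add tens of millimolar, and equalize the tubes.
2. Start near 0.2 nM Exo1 with 5 nM DNA, adjusting until little repair remains without Mlh1-Pms1. Excess Exo1 can excise the long way around the plasmid.
3. Preincubate DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC for ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese. Then add the other proteins.
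4. Measure repair at both salts. If wild type weakens at 140 mM, use the highest intermediate concentration that preserves its activity.
5. Measure thirty-minute nicking at those same salts without Exo1, RPA or polymerase, probing the nicked strand after denaturing electrophoresis. Two-hour repair can understate a partial defect.

**Question 3. How should she interpret the results?**

For each assay and salt, she should report (mutant − background)/(wild type − background) from at least three experiments. A ratio that drops as salt rises indicates a salt-sensitive defect. If the assays disagree, she should raise salt in the passing one, lower it in the failing one, and check that both outcomes reverse.

Evidence for this masking is thin, so 140 mM is only a starting point. Even steady ratios would not overrule her genetics, because cells need functions that these assays may not.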